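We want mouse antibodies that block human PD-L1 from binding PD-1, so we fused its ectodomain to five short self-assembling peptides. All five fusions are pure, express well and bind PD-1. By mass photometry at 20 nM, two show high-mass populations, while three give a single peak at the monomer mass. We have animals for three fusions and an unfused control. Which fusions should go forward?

The masses were measured at 20 nM, where weak oligomers fall apart. For n monomers assembling with association constant K, the oligomer concentration is K[M]^n. When assembly is scarce, the assembled fraction at total concentration c is therefore about nKc^(n−1). For a trimer, tenfold dilution cuts that fraction a hundredfold. A monomer peak thus cannot exclude assembly in crowded tissue, or improved immunogenicity. Keep all five eligible.

A receptor surface may reveal more. Single-site dissociation obeys dR/dt = −koff × R, so ln(R/R0) = −koff × t, where R0 is the response when washing begins. An oligomer must release several contacts, which flattens the slope. Compare equimolar fusion and unfused PD-L1 on immobilized PD-1 by surface plasmon resonance, about six times. Slowing beyond replicate scatter favors a fusion, but its absence excludes nothing.

Choose three using that hint, known peptide assembly and peptide diversity, including an apparent monomer. The mechanism and the predictor are both unproven, so decide by blocking titers against unfused PD-L1 at matched dose and adjuvant.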